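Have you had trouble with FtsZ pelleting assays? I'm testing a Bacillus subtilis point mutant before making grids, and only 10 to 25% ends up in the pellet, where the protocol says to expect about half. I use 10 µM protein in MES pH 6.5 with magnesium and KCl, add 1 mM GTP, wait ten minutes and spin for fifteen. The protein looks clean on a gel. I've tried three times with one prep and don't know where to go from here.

Low recovery is common with B. subtilis FtsZ, whose short, single protofilaments pellet poorly. Your mutant may also really assemble less well, and three runs of one prep can't separate these. Run wild type alongside it, each with GTP, with GDP and without nucleotide, and subtract the background pellet.

If wild type is also low, look at the assay:

- GTP may be degraded or running out. Use a fresh, neutralized stock at 2 mM and spin after about two minutes, since hydrolysis continues in the rotor.
- The spin may be too gentle. Unbundled filaments need roughly 250,000 to 350,000 g for 10 to 15 minutes. Keep the rotor near 25 °C and remove the supernatant immediately, because the pellet is nearly invisible and redissolves.
- Salt may be too high. Start with 50 mM MES adjusted with KOH, 50 mM KCl and 10 mM magnesium chloride.

If wild type reaches about half, look at the mutant:

- Its critical concentration may be higher. Titrate 5, 10, 15 and 20 µM. A supernatant concentration that plateaus above that of wild type supports this, and more protein should compensate.
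- The prep may be partly inactive or more dilute than you think, even if it looks clean. Preclear it, remeasure the concentration and make a second prep. Use BCA or a calibrated Bradford, since FtsZ absorbs weakly at 280 nm and bound nucleotide interferes.

Since you want grids anyway, negative stain both proteins about two minutes after adding GTP. If the mutant shows plenty of filaments, go ahead and freeze regardless of the pellet. If it doesn't, try GMPCPP to slow turnover, and use right-angle light scattering to catch brief assembly. A defect that persists in a second prep is probably your phenotype.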